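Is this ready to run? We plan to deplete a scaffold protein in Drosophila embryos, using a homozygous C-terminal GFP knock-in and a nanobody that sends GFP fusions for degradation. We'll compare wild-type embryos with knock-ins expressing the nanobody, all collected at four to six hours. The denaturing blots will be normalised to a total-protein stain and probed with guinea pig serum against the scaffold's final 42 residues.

Most people would ask about unequal loading of embryos, but your total-protein stain covers that. What catches my eye is that your control and treated samples contain different versions of the target, and they differ just where you detect it.

Any test that relies on one small feature will call a variant absent if that feature is lost. In Listeria tracing, almost identical members of a clone can lack the gene used as their PCR marker, so a screen throws away the very strain being sought.

Your wild-type lane is like the marker-positive reference isolate: it proves that the test works on the original. If the serum misses the fusion, you will record perfect degradation even with an inactive nanobody, and healthy embryos will suggest that the scaffold is unnecessary.

Being polyclonal doesn't protect you. Serum against an entire short tail can lose all detectable binding when that end is tagged, despite denaturation and an intact sequence, probably because its dominant antibodies need the free carboxyl group. The evidence is slim, and for your serum this is only a suspicion. To settle it, add knock-in embryos without the nanobody, and probe a second blot with an antibody against a distant region. Look for a band about 27 kDa above the native one. If only the second antibody finds it, measure depletion with that, and keep the serum for checking for untagged protein.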